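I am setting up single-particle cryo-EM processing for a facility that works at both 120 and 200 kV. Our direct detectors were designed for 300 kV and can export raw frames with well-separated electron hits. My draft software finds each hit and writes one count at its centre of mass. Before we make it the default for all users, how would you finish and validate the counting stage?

At these voltages, a large hit's brightest pixel tends to remain near the electron's entry point, while dim surrounding charge draws its centre of mass away. Backscattering is the likely reason. Your draft therefore misplaces large hits. Using their peaks would help, and preserving their shapes helps more by damping high-frequency noise.

1. Branch on size. Keep sub-pixel centres of mass for hits of one to four pixels. Divide every larger hit's single count equally among its pixels, so a six-pixel hit adds one sixth to each. This is the change that matters most.
2. Verify that boundary, which is known from just one detector model. Build a map for each hit size, matching event counts, particles and alignments, and find where the half-map Fourier shell correlation (FSC) worsens abruptly.
3. With all events and fixed alignments, calculate SNR = 2FSC/(1 − FSC) and plot its ratio to your draft's value. At half Nyquist, expect a gain of roughly a fifth at 120 kV and under a tenth at 200 kV.
4. Have users restart from motion correction so their alignments benefit too.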